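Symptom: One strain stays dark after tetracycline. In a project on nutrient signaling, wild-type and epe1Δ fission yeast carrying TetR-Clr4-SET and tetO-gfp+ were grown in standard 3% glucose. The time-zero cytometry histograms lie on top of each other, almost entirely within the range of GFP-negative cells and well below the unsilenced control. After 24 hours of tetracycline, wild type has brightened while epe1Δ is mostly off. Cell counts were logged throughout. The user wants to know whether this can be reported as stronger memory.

Diagnosis: This is the expected result, and the standard analysis applies. Late off fractions become misleading when cultures differ in silencing before release. That can happen with git3Δ or low glucose, which lower Epe1 but also weaken this reporter's initial silencing, and dividing by the starting fraction cannot repair it. Here the time-zero histograms coincide and both strains are well silenced, so that problem is absent.

Action: Set the off gate at the 99th percentile of the GFP-negative cells and keep it fixed for all samples. For each replicate, calculate retention as the off fraction at 24 hours divided by the off fraction at time zero. Use the logged counts to obtain doublings, calculated as log2 of the fold increase in cell number after allowing for dilutions. Present retention against both doublings and hours, as in any release experiment.

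Reporting: Higher retention in epe1Δ over comparable doublings can be reported as stronger inheritance of silencing. Include the starting histograms in the figure. This comparison needs no presorting or additional boundary reporter.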